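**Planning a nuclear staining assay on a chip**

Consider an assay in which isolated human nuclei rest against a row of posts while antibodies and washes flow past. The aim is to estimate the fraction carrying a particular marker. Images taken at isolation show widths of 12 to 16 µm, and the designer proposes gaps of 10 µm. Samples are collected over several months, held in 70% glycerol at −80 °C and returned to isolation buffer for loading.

The estimate depends on retaining a representative sample. Nuclei stored this way can remain roughly a quarter narrower despite the return to their old buffer. Multiplying by 0.74 predicts widths near 9 to 12 µm, so smaller nuclei could escape and bias the count.

Because this factor is only a starting estimate, split a preparation and measure at least 20 fresh and 20 thawed nuclei under loading conditions, where suspended nuclei may be rounder than adhered ones. Set the gaps well below the smallest thawed width, and inspect the outflow for losses.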